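Substances that travel with a sample can suppress the process meant to detect it. When bacterial DNA is prepared from blood cultures, extra steps to remove human cells can leave an impure extract. The nanopores that read the DNA then fail rapidly, probably because contaminants have been carried through.

Trouble can also arise earlier, while DNA is being tagged for sequencing. The buffer from one extraction system, Qiagen EZ1, reportedly inhibits this step, so adding extract to reach the recommended mass can make matters worse. In neither case does having enough target guarantee a signal.

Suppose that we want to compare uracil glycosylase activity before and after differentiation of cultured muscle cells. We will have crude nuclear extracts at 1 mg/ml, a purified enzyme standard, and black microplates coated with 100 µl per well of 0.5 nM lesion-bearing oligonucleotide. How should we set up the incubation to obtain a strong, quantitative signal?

The tempting route is to load plenty of a complex sample, but that also loads plenty of whatever interferes, and the standard escapes it all. The vulnerable component here, like the limited stock of pores, is the substrate, at no more than 50 fmol per well. DNA-binding proteins in the extract probably cover it. Both cell states could seem nearly inactive, and a real difference would be lost.

These proteins belong to the sample itself, so exchanging the buffer would not remove them. Nor does a small load solve the problem, because activity is faint up to about 0.5 µg and declines thereafter. We should supply competitor DNA, starting with 1 µg/ml herring sperm DNA and 100 mM NaCl in samples and standards alike. We then test both extracts at several loads up to 4 µg, check that lesion-free DNA remains uncut, and compare them where activity rises in proportion to protein.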